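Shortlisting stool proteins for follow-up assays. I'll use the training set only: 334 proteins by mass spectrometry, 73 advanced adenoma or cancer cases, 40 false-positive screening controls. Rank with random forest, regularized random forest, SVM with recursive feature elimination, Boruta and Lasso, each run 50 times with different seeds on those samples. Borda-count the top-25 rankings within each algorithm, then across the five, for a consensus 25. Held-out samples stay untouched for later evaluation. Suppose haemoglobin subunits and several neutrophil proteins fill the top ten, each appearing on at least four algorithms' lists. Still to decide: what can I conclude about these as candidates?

One possible concern is that the consensus reflects the seeds chosen. Individual runs can reorder correlated proteins, but aggregating 50 runs reduces that random variation roughly sevenfold, and combining five algorithms dampens it further. To change the conclusion, new seeds would have to displace a whole group of top-ten proteins supported by at least four methods. That is unlikely, although proteins near rank 25 may swap in and out.

Stability across seeds is different from stability across patients, however. Every run sees the same 113 people, and three of the methods are based on random forests, so their agreement is not independent replication. This limits confidence in the exact order and in any performance estimate from the training set. It does not undermine a shortlist, particularly with the held-out samples untouched.

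The other concern is redundancy. Haemoglobin subunits report the same bleeding, and neutrophil proteins tend to rise together, so ten names may represent only about two biological signals. If screening was based on faecal blood, the controls were also selected for bleeding, but cases can still bleed more, so haemoglobin's high rank is plausible. Redundancy matters considerably when assembling a panel, while leaving each protein a legitimate candidate.

These proteins are therefore reasonable priorities for follow-up assays: they are consistently ranked as informative for separating advanced adenoma or cancer from false-positive screens in this training set, and they fit bleeding and neutrophilic inflammation at lesions. The ranking does not yet establish diagnostic accuracy, tumour specificity or added value over haemoglobin alone. The sensible course is to take forward a haemoglobin measure and a few readily assayed neutrophil proteins, fix the panel and thresholds using the training data, and evaluate it once on the held-out samples against haemoglobin alone.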